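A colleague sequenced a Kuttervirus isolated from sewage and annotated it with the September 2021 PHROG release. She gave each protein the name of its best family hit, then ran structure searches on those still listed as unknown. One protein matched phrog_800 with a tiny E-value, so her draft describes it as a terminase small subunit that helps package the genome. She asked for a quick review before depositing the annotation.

That description is probably wrong. The E-value shows that the protein belongs to phrog_800, but cannot show that the family was named correctly. Searching structures only for unknowns left the name untested.

In Kuttervirus, the usual small and large terminase genes sit together, far from this gene. Its own neighbors encode nucleotide metabolism enzymes, including thymidylate synthase, and its product matches deoxynucleoside kinase structures.

She should look for that pattern in her isolate. First, she should count the small terminase annotations and favor the one beside the large subunit. Next, she should compare every protein profile, named or not, with pdb70, considering hits above 80% probability with E-values below 1e-3 that cover more than a small domain. Then she should read the flanking genes and check that the arrangement recurs in relatives.

If structure and context agree, she should write "putative deoxynucleoside kinase" and record the old label, release and evidence. Otherwise, the function is uncertain. The correction moves the protein from packaging to making DNA precursors, although its activity and substrate remain inferred.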